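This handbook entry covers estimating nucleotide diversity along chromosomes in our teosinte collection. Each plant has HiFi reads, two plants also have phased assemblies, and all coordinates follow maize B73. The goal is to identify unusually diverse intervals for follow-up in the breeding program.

Align with minimap2, and test for misplaced reads before calculating diversity.

1. Benchmark against the assemblies. Expect lower F1 from Winnowmap2 despite parity in humans, but check, because evidence is limited.
2. Simulate 10-fold and 30-fold reads from each assembly, so that origins are known.
3. Compare calls from all reads with calls from reads originating mostly in one-to-one regions. Sequence missing from B73 can map confidently within trusted intervals, inflating diversity.
4. If filtering restores precision, distrust the diversity peaks. Try a closer reference and benchmark again, since improvement is not guaranteed.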